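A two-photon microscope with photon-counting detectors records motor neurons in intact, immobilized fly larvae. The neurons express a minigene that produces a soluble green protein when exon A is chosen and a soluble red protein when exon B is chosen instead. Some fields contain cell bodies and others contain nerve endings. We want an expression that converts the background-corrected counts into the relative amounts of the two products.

Each count is proportional to the local amount of fluorophore multiplied by its detection efficiency. Write m for the local molar B:A ratio and k for red's efficiency relative to green. The measured red/green ratio is then R1 = mk.

Pooling fields assumes that both factors are uniform. Yet k can vary with the optical and chemical environment, and terminals can favor the dominant exon more than somata do, despite diffusion. Each compartment therefore has two unknowns and needs a second equation.

Exchanging the fluorophores supplies it, because green/red is now R2 = m/k. Multiplication gives m = sqrt(R1 × R2), and division gives k = sqrt(R1/R2). Solve separately for each compartment, and compare cell types within it.

Now let s and c be the log2 terminal-to-soma changes in m and k. The observed log2 shifts are D1 = s + c and D2 = s − c. Hence s = (D1 + D2)/2 and c = (D1 − D2)/2.

Estimate s across animals with a two-sided interval, since the expected direction rests on one gene. Shared background errors survive this algebra, so vary the subtraction and try sparser expression.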